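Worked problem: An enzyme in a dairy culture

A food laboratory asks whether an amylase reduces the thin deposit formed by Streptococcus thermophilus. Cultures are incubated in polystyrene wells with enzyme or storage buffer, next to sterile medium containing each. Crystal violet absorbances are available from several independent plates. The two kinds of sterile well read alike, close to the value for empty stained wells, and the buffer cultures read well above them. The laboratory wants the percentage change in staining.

Standard practice is to correct each culture with its own sterile counterpart, a step whose weakness is the assumption that background stays the same when cells are present. That assumption can fail when a protein causes substantial staining by itself. Sterile wells may then hold more dye than treated cultures, and subtracting them suggests inhibition where none exists.

In this problem, sterile medium reads the same with enzyme as with buffer. The amylase adds no appreciable stain of its own, so there is no excess to subtract, and either blank leads to essentially the same answer. The standard calculation can go ahead.

For each plate, average the replicate wells. Let T be the enzyme culture minus the sterile enzyme reading, and let U be the buffer culture minus the sterile buffer reading. The percentage change is 100 × (T − U)/U. Because the untreated cultures stand well above background, there is enough signal to look for a reduction. Summarise the values from the independent plates with a mean and confidence interval, and interpret a clear decrease as reduced biofilm staining.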